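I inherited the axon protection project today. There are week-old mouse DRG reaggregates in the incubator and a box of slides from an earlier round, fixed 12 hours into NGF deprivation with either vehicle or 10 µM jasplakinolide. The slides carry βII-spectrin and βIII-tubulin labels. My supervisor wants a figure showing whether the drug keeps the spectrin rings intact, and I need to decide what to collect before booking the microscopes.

Spectrin order and spectrin coverage can move in opposite directions. Deprivation at this stage should blur the repeat while leaving the protein in place. This much jasplakinolide should hold the repeat in most regions while emptying a few. If I photograph only good staining, I'll miss that cost, and if I pool everything, I'll mistake missing protein for disorganized protein. My figure needs a panel for each property.

The old slides lack fed controls, so I'll use the new cultures to cross NGF status with drug or vehicle, keeping exposure times equal. The depletion is known only at one dose in one preparation, which makes my drug-plus-NGF group the best guide to its size.

I'll choose axons while viewing tubulin only, and I won't drop any for patchy spectrin. They should be unbundled and narrower than 700 nm, imaged between roughly 3 mm from the cell bodies and 40 µm from the ending. Nearer the somata, even healthy axons seem weakly periodic. That rests on little evidence, so I'll check my zone in fed vehicle cultures first.

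For the coverage panel, I'll binarize both widefield channels, reduce tubulin to continuous centerlines, register the images, and mask off spectrin outside the axons. Occupancy is centerline length with spectrin divided by all centerline length. One cutoff, taken from background staining, will serve for every group, and I'll make sure that nudging it doesn't reorder them.

For the order panel, I'll put STORM localizations into 10 nm axial bins, autocorrelate adjoining 1,900 nm windows, and average each axon's curves. Amplitude is the maximum near 190 nm less the minimum near 95 nm. I'll exclude empty windows, say so in the legend, and rerun with them included to see whether my conclusion changes.

A gap counts only if tubulin crosses it unbroken and in focus. If amplitude falls while occupancy holds, I'll report disassembly in place. If amplitude holds while occupancy falls, I'll report a preserved lattice with local losses.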